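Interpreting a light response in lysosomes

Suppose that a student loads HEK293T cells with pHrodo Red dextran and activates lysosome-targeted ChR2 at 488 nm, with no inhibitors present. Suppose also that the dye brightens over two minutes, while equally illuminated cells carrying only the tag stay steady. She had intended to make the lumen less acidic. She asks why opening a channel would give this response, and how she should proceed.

pHrodo brightens as pH falls, so her reading means acidification. This is the normal response of HEK293T lysosomes to ChR2 activation, and it develops in roughly one to three minutes even though the channel passes protons.

Part of her question has a firm answer: the effect requires V-ATPase. Pretreatment with 1 µM bafilomycin A1 abolishes it, and pH then climbs during illumination. That climb does not demonstrate leak through ChR2, because the drug's continuing action could also produce it.

The link between channel and pump is less certain. ChR2 does depolarise the lysosomal membrane, and this might speed V-ATPase enough to outweigh proton escape, but that explanation remains unproven.

She can choose her next experiment without resolving it. The lysosome-targeted chloride pump NpHR3.0 raises pH in these cells with no inhibitor. She should coexpress its mCherry-tagged form with lysosomal pHluorin, stimulate at 594 nm and image at 488 nm for three minutes. Brightening relative to identically lit tag-only cells will confirm the rise, and she should use that preparation for her alkalinisation work.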